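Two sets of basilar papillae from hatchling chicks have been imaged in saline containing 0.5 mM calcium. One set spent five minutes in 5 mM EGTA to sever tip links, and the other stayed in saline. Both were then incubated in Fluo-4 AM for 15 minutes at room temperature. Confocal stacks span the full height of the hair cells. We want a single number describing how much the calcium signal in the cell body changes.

Start with where the light originates. Some dye is cytosolic and follows transduction. Some appears to be trapped in mitochondria and vesicles beneath the cuticular plate, where it stays bright after tip links break, even with brief, cool loading.

Set control fluorescence in a box to 1, with trapped share f. If treatment multiplies the cytosolic signal by r, the box reads

R = f + (1 − f)r.

The apparent decrease is therefore (1 − f)(1 − r). With f = 0.5, a true halving reads as 0.75. As f approaches 1, the effect vanishes. Averaging more cells cannot remove this bias, so we must place the box where f is small.

Reslice along each cell's long axis and plot intensity from bundle to base in both groups. Box the soma from halfway down to just inside the basal pole, lowering the top edge in every group if puncta extend further. Omit extruding cells and those with splayed bundles. Divide unsaturated mean intensity by the matched control mean, and expect roughly one half. This ratio is uncalibrated, and trapping is inferred from appearance and unresponsiveness.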